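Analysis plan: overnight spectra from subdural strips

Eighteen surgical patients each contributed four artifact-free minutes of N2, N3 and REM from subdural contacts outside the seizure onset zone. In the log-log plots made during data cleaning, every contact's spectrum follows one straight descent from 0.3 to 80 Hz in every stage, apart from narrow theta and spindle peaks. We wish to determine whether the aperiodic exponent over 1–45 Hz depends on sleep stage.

We will estimate the exponent with the conventional straight-line model.

Intracranial sleep spectra often have a plateau followed by a decline. When the knee between them lies within the fitted range, its fall in N3 steepens a fitted line even though the exponent beyond it barely changes, and knee frequency becomes the appropriate primary outcome. Our spectra, however, are straight in all three stages, well past both ends of the analysis band. There is no bend whose movement could pass for a change in exponent, and a knee parameter would be poorly constrained.

The analysis will proceed in this order.

1. We will compute a Welch spectrum for each contact and stage, using 15-second windows and the same reference throughout.
2. We will fit log10 P(f) = b − χ·log10 f from 1 to 45 Hz, where b is the offset and χ is the exponent. Up to eight peaks, 1–12 Hz wide, will be allowed so that theta and spindle activity do not bias the line.
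3. We will review residuals and fitting errors with stage labels hidden. A contact rejected in one stage will be removed from all three, keeping the comparison matched.
4. We will take the median χ across contacts for each patient and stage, because contacts within one person are not independent.
5. We will test the overall stage effect with a Friedman test, followed by three paired Wilcoxon signed-rank tests with Holm correction.
6. We will report exponents and offsets by stage, together with paired differences and 95% confidence intervals obtained by resampling patients.

A larger χ will be interpreted directly as a faster decline of background power with frequency in that stage. Our conclusions will apply to the sampled cortex and will concern spectral shape, since these recordings do not directly measure synaptic excitation or inhibition.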